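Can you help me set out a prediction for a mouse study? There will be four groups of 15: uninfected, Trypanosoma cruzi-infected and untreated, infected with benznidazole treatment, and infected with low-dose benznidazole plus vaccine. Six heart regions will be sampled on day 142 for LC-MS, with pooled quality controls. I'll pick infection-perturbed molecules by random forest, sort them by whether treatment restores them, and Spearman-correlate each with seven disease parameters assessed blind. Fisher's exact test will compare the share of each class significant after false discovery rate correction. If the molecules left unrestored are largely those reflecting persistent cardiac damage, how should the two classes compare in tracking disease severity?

The unrestored molecules should track disease severity more closely. Expect larger absolute Spearman coefficients and a higher share significant after correction, which Fisher's test should detect if both classes contain a reasonable number of molecules.

A molecule that reflects persistent damage will be most abnormal in the most damaged hearts, whether or not the mouse was treated, so its ranking across animals should follow the ranking of disease. A restored molecule returns towards normal in treated mice even when their damage remains, which weakens that relationship. The contrast should be clearest for parameters measuring lasting cardiac injury or dysfunction. Restored molecules may still follow anything that treatment itself corrects, such as parasite burden.

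Could counting only the correlations that survive correction manufacture the difference? A cutoff can mislead if one class is tested with more power, or if nearly equal correlations lie just on either side of it. Here both classes are measured in the same mice against the same seven parameters, so with the correction applied across them together, they face the same bar. Classes with the same spread of correlation strengths would pass at about the same rate. Your premise supplies a real difference in strength, and the counts should reflect it.

You can therefore predict that molecules which treatment fails to restore will be enriched for significant correlations with disease severity, with the sign depending on whether damage raises or depletes each one.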